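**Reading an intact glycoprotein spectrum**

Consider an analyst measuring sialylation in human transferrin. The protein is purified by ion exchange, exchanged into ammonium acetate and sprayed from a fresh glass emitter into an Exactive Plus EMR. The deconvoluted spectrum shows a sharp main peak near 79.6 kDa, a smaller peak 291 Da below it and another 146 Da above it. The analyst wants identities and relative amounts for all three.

Neighboring peaks can be read as glycoforms once the solvent has been considered. When a protein is sprayed from trifluoroacetic acid, bound acid adds multiples of 113.993 Da. Such adducts can withstand maximum in-source activation on Exactive instruments, and minimum-energy All Ion Fragmentation is then the better remedy. This sample is sprayed from ammonium acetate and has never met that acid. Ordinary desolvation settings and ordinary interpretation therefore apply.

First, match the main peak to the calculated mass of transferrin with two disialylated biantennary glycans. Next, compare the differences with residue masses: 291.095 Da for sialic acid, 146.058 Da for deoxyhexose, 162.053 Da for hexose and 203.079 Da for N-acetylhexosamine. The lighter species fits one fewer sialic acid, and the heavier fits one added fucose.

Integrate all three over the same charge states, express each as a fraction of their sum, and repeat with independent sprays to estimate precision. These assignments remain proposals, because a mass reveals neither linkage nor attachment site. Released glycans or glycopeptides can supply further detail.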